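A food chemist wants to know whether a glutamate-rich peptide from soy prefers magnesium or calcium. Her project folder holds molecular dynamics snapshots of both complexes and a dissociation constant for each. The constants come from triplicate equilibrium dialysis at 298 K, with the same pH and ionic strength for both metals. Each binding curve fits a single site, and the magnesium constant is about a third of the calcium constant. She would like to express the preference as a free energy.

A binding free energy inherits the errors of whatever supplied the bound and free populations. If they come from simulations with charges uniformly scaled by 0.8, Ca²⁺ can bind carboxylates too weakly, giving Mg²⁺ a false lead of roughly 3 kJ/mol. Each ion then needs its own calibration against acetate. These populations were measured by dialysis, however, so no simulated charge enters them and the usual conversion is correct.

Free metal equilibrates across the membrane, while bound metal stays with the peptide. Those concentrations determine Kd = [peptide][metal]/[complex]. Equating chemical potentials at equilibrium gives ΔG° = RT ln(Kd/c°), where c° is 1 mol/L. On subtracting one metal from the other, c° cancels:

ΔG°(Mg) − ΔG°(Ca) = RT ln[Kd(Mg)/Kd(Ca)].

At 298 K, RT is 2.48 kJ/mol, so a ratio of one third corresponds to about −2.7 kJ/mol. Its resemblance to the simulation artifact is a coincidence. She can report a modest magnesium preference under her buffer conditions, with the uncertainty propagated from her replicates.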